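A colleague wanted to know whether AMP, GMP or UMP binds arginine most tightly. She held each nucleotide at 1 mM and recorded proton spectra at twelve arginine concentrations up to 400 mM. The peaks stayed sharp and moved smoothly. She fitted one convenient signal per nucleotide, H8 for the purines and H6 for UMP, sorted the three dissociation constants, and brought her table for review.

The table may reflect her choice of signals. Protons on one molecule can give Kd values different enough to reverse a ranking, and these nucleotides lack equivalent base probes. Averaging is a poor remedy because extreme values often come from small or nearly linear shifts. A shared fit favors the larger, more reliable ones.

She should first track every resolved, nonexchanging proton and note regions without a probe. As a diagnostic, she should fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is the arginine concentration. If Kd approaches the nucleotide concentration P, the fraction becomes [S − √(S² − 4PL)]/(2P), with S = P + L + Kd. Each curve needs inspecting for saturation, since a straight line gives only Δδmax/Kd and cannot be ranked.

Several hundred refits, with varied starting values and one random point omitted, will expose unstable fits. Their spread understates uncertainty, so intervals must come from replicates or a bootstrap.

The central decision follows. If a nucleotide's protons agree, or only small or nearly linear shifts disagree, she should fit them together with one Kd, keeping separate δ₀ and Δδmax values, and show the per-proton spread. Large, saturating shifts may conflict if intervals for their log Kd differences exclude zero or the shared fit leaves systematic residuals. She should then check pH, metal binding and reference drift, and report separate apparent constants if the conflict remains.

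Finally, she should rank about 10,000 bootstrap draws, tabulate how often each nucleotide takes each place, and repeat the ranking without each proton in turn. Only orders that survive can be claimed. Any other is probe-dependent, and she should name the proton responsible. Because pooling has not been validated for amino acid–nucleotide binding, an important ranking also needs confirmation by another technique.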